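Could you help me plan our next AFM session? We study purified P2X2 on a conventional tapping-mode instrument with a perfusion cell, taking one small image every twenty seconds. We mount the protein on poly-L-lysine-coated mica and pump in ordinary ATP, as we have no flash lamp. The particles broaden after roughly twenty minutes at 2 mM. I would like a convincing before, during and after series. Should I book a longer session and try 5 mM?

Images like yours come from receptors interacting with both the ligand and the support, so the delay may belong to the mounting. Polylysine can hold a protein steady while restricting its subunits or sequestering ATP. That risk is the same with a slow scanner and a pump. Weaken the attachment before increasing the dose or the wait.

1. Put 1 M KCl with 10 mM Tris-HCl, pH 8.0, on newly cleaved, uncoated mica. Leave it at room temperature for 30 minutes.
2. Wash with calcium-free imaging buffer made of 137 mM NaCl, 2.7 mM KCl and 25 mM Tris-HCl, pH 7.4.
3. Allow about 30 minutes for adsorption, then rinse carefully. Aim for ten or more separated receptors in view.
4. Collect baseline images under gentle flow. Measure the cell's exchange time so that you know when ligand arrives.
5. Switch to ATP while scanning, with 200 µM as a starting point. A change taking seconds may finish within one image, which gives you only an upper limit on its duration.
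6. Expect movement, and locate the receptors afresh in every image. Align and average about ten at each matched time. Examine single particles too, and avoid enforcing symmetry or choosing only those that changed.
7. Wash out the ATP to test reversal, and run a buffer-only switch to exclude flow artefacts.

If the receptors wash away, move too quickly for your scanner, or require lipids, use a supported bilayer. It also provides a useful independent comparison.

This advice rests on limited evidence from P2X4, and neither the mechanism nor the separate value of KCl is established. Test coated and uncoated mica with your protein at identical pH, dose and flow, and keep the loosest attachment that gives usable images. Report any broadening as a shape change, because it does not by itself show a wider pore.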